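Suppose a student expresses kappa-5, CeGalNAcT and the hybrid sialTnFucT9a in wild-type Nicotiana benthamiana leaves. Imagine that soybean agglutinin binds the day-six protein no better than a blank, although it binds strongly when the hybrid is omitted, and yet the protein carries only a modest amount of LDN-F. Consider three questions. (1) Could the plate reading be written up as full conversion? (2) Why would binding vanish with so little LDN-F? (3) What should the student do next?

1. Reporting full conversion would overestimate LDN-F. The lectin loses binding both when GalNAc is masked and when it is absent.

2. Alongside limited LDN-F, the hybrid yields substantial fucosylated terminal GlcNAc, which has no GalNAc to bind. Enzyme specificity, expression level or Golgi targeting might be responsible. Whether GalNAc is never added or later removed is unknown.

3. The student should switch to schistosome FucTD or FucTE, which give mostly LDN-F without detectable side product here, and confirm the new combination by glycan mass spectrometry before and after glycosidase digestion.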